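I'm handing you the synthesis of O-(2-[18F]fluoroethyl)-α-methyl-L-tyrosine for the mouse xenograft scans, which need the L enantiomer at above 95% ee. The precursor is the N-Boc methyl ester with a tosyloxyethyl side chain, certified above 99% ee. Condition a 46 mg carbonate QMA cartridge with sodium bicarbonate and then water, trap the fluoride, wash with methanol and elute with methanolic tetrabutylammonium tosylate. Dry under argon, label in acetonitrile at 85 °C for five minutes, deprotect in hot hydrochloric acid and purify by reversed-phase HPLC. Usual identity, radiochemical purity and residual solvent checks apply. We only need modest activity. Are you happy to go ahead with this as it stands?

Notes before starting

The specification is above 95% ee, and there is no chiral analysis in the release checks, so I need to know whether anything between precursor and vial can invert that centre. Protected amino acid esters can racemise during hot, basic fluorination, through loss of the alpha proton. This one has a methyl group there instead. With no proton to remove, neither enolisation nor an oxazolone offers a route to the other enantiomer. Substitution happens at the far end of the side chain, and acid deprotection breaks no bond to the stereocentre. The certified ee should carry through, so chiral HPLC would tell me nothing new.

Next is whether the fluoride will react without the familiar carbonate and cryptand. Methanolic tetrabutylammonium tosylate can displace it from a small QMA cartridge, and the methanol wash removes most of the water beforehand. Bicarbonate conditioning leaves mild basicity, which should help retain fluoride during drying without driving much elimination. Leftover methanol would suppress labelling, but it evaporates readily under argon. An unhindered primary tosylate in acetonitrile at 85 °C is a reasonable substrate for a five-minute reaction, and I don't need a high conversion.

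Deprotection is where the extra methyl could actually cost me. Boc will come off quickly, but an ester beside a fully substituted carbon hydrolyses more slowly than its ordinary tyrosine counterpart. Could I end up injecting the labelled ester? It is appreciably more retained than the free amino acid on reversed phase, so purification should remove it, and the identity and radiochemical purity checks would reveal a wrong fraction. Incomplete hydrolysis would therefore cost activity, which I can spare for mouse scans. The fluoroethyl aryl ether should tolerate the acid, and any methanol or acetonitrile carryover falls under the solvent checks.

I'm very sure of the stereochemistry and reasonably sure of getting enough product. I'll tell them I'm happy to take it on, and run the synthesis as written.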